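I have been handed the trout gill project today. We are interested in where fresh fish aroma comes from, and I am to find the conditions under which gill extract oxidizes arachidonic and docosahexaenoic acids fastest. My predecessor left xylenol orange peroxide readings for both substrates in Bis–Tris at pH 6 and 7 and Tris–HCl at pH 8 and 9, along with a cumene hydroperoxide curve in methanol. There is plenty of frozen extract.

Before ranking anything, I need to know whether equal peroxide gives equal color in these four solutions. I would like to believe that the reagent's acid erases their differences, but it doesn't. Tris at pH 9 can give over half again the signal of Tris at pH 8. The methanol curve would credit all of that to the enzyme, however many replicates I ran. So my main job is to make four calibrations alongside fresh reactions.

1. I will dilute standards, with a blank, in each buffer at each pH, drawing on the same bottles at the same strength as the incubations. I won't introduce phosphate, since it binds iron.
2. That morning I will make the reagent from 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. Each well gets 150 µL of it and 30 µL of standard, timed sample or enzyme-free control. After 15 minutes on the bench, I will read at 570 nm.
4. I will fit four separate lines, staying below about 90 µM.
5. For each sample, I will subtract its control and divide by its own buffer's slope. Rates come from those concentrations.

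Comparing substrates needs another correction. Arachidonic hydroperoxide gives roughly 70% of the cumene response, and docosahexaenoic hydroperoxide a little over half, so the latter substrate would look unfairly poor. Those are approximate methanol values. I will run each product beside cumene hydroperoxide under my conditions and multiply my results by (cumene slope / product slope).

The buffer effect is poorly understood, and the evidence concerns only cumene hydroperoxide. I will therefore confirm that known amounts of both real products read correctly in all four solutions before I report a winner.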